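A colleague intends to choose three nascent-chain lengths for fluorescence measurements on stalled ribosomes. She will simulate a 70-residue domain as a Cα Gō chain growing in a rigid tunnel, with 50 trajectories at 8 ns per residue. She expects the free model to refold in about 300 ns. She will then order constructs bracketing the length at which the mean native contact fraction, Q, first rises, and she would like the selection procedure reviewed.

The Q recorded at a given chain length depends on how quickly the chain reached that length. In a rigid ribosome tunnel, growth that is too fast pushes Q artificially high. An early rise at 8 ns per residue could therefore lead her to order constructs that have no stable structure at the bench. The intuition that rushing synthesis can only delay folding does not hold.

I recommend the following procedure, in which the longer interval is the essential change.

1. Scale the contact energy and dihedral barriers together to match the domain's experimental folding free energy. Do not raise them further to hurry folding, since overstabilized chains can lodge in the tunnel partly folded.
2. Confirm that the calibrated model refolds in about 300 ns.
3. Run the 50 production trajectories at 100 ns per residue, which amounts to about 7 µs of growth each.
4. Add about five trajectories at 1,000 ns per residue. The 100 ns interval is established for Brownian dynamics of CI2 in a purely repulsive ribosome, and another protein may have a different threshold.
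5. Compare mean Q at each chain length. Accept the production interval if the profiles agree within sampling uncertainty. Otherwise, lengthen it and repeat with a new tenfold slower set.
6. Locate the rise in the accepted profile, and choose one length before it, one within it and one beyond it.

She should be prepared for the accepted profile to show no folding transition before release. That would be a useful prediction, because it would mean that the model offers no onset for the constructs to bracket. A rushed simulation can show apparent structure even in such a protein.

The construct order should wait until the slower profile has passed its check, and the lengths should come from that profile alone.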